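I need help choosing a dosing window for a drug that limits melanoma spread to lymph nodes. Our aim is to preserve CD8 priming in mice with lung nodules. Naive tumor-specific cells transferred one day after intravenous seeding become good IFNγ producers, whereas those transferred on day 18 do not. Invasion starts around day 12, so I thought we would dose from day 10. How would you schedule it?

Find out first whether any effective priming remains on day 10. Your early response was probably driven by dying cells in the inoculum. Within a week, lung nodules can still trigger T cells while generating few effectors, so blocking invasion might preserve nothing. The literature is mixed, which makes a pilot in your model essential.

1. Transfer cells into untreated mice on days 1, 6, 10 and 18, with day 1 as the positive control and tumor-free animals as the baseline. Day 6 matters most, because its assay ends before invasion should begin.
2. Repeat with a stable line that spares the nodes.
3. Read CD69 one day after each transfer. Read IFNγ in companion mice five days after transfer, following five hours of peptide stimulation.
4. Test nodes for tumor transcript at transfer and harvest.

If day 6 cells become effectors, and function falls only with invasion, your schedule is reasonable. If they express CD69 but little IFNγ in clean nodes, preventing invasion alone is unlikely to help. Consider testing dendritic cell activation then, although tumor-derived suppression remains possible.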